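A bacterial surfactant with one rhamnose sugar can give a faint mass spectrometry signal for a version with two. Sugar shed in the ion source probably attaches to intact molecules, so a careless analyst lists an extra product. In general, a step energetic enough to reveal molecules can also manufacture them.

**Exercise**

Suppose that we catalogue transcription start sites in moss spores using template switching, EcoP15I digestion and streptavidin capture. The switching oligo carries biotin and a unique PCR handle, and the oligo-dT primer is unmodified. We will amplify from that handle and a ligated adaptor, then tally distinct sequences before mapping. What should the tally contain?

**Solution**

The tally assumes that a joining reaction accepts only the intended partner. When it accepts others, the inventory grows. Reverse transcription corresponds to the ion source, and the primer to the stray sugar. Expect genuine starts, possibly mixed with byproducts containing primer sequence, perhaps because the enzyme also switches templates at the primer's free end. These would make the start sites seem more varied than they are.

The surfactant artefact is recognised afterwards by chromatography, whereas this one can be curbed as it forms. Order the oligo-dT primer with 5′ biotin-TEG, just like the switching oligo. This suppresses the byproducts, by an amount not yet established. The beads will also collect poly(A) ends, but these lack the handle and should not amplify exponentially. Before tallying, search raw reads for the primer and its reverse complement.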